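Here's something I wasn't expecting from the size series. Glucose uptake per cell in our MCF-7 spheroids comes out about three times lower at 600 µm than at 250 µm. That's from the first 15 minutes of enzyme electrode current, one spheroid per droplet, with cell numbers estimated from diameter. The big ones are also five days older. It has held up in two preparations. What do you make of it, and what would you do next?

Lower uptake per cell is plausible, and your factor of three is close to what geometry predicts. Surface area per volume falls 2.4-fold between those sizes, so uptake dominated by a thin outer layer would explain most of it. At 600 µm, expect a quiescent interior and probably a necrotic core, which your diameter estimate counts as working cells. I wouldn't yet conclude that the cells themselves have changed.

I'd go in this order.

1. Count viable cells in dissociated spheroids of each size, and section a few to see the core. A 100 µm living rim leaves about 70% of the large spheroid viable, so necrosis alone probably won't explain everything.
2. Check that current tracks glucose. In a few still microlitres, the enzyme's peroxide can accumulate and mask depletion, which could exaggerate your gap. Setups vary, so run tissue-free droplets and an enzyme-free electrode. If peroxide is substantial, record for hours, correct for evaporation and fit peroxide clearance and glucose depletion as separate exponentials, measuring clearance independently.
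3. Check your existing traces for flattening. The large spheroids have about 14 times the volume and could deplete glucose locally. If the slope falls, scale up the droplet and keep depletion below about 10%, judged by assay.
4. Separate size from age by seeding different cell numbers on the same day, with the same feeding schedule, and include a 400 µm group.
5. Confirm uptake, including any fitted rates, with a hexokinase assay on spent medium, because oxygen consumption by the spheroid can also distort an oxidase electrode's response.

If the gap survives, compare freshly dissociated cells from both sizes. Equal uptake would point to transport limits in the intact spheroid, while a persistent difference would suggest altered metabolism.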